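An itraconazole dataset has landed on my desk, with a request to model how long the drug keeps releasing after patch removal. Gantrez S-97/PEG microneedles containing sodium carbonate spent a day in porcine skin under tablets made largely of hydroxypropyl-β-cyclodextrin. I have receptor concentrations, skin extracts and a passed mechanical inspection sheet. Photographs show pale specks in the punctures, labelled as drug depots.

What am I actually modelling? Those specks could be pieces of needle. Gantrez/PEG may lose its tips during a day beneath a cyclodextrin-heavy reservoir, and an inspection of dry arrays would miss it. The skin extracts would then include drug held in broken hydrogel, and my slow-release tail could describe a failed device.

Photographs cannot settle this, and the incompatibility itself is only thinly documented. I will request a repeat with these steps.

1. Leave the actual array and tablet on skin for all 24 hours, beside controls in which glucose replaces the cyclodextrin.
2. Treat PVA/PVP arrays crosslinked with citric acid identically. Like the glucose controls, they are expected to keep their tips.
3. Magnify each site before wiping, and see whether the specks line up with truncated needles.
4. For every replicate, divide tipless needles by the starting count and multiply by 100.

Stumps that appear only with cyclodextrin call for another hydrogel, while stumps in controls suggest trouble with curing, swelling or handling. I will fit the release model once I have data from a gel and reservoir that together leave no fragments.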